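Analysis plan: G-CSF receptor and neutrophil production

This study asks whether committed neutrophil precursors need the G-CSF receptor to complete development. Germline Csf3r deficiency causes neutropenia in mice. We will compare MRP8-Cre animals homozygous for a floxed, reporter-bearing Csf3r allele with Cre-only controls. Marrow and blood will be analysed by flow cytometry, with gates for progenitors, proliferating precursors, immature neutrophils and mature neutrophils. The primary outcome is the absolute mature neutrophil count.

Interpretation of the primary outcome will depend on a pilot establishing when receptor protein is lost. The driver's expression pattern cannot establish this, because precursors may mature before excision occurs or while previously made receptor persists.

For every gate, we will report the reporter-positive percentage and residual receptor, defined from median fluorescence as (deleted − background) / (control in the same gate − background). We will predict germline-like neutropenia only if most cells lose the receptor before the stage thought to require it. With later loss, control-level counts would be compatible with an essential gene.

Within each animal, a decline in the deleted percentage across maturation will suggest selection for escapees, and an increase will suggest ongoing, tolerated excision. G-CSF-induced STAT3 phosphorylation will assess remaining function but will not substitute for counts. Germline knockouts will provide a reference, although their defect alone does not establish a cell-intrinsic role.

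Normal counts will be reported as tolerance of the measured reduction. If receptor remains, we will state that counts cannot separate residual signalling from a requirement already passed.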